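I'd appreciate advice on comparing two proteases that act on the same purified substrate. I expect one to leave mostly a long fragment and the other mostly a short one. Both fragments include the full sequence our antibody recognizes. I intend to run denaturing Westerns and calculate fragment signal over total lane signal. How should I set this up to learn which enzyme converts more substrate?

A quick calculation could put your enzymes in the wrong order. If an antibody binds a short fragment less well than a long one, the enzyme making the short one will look less active than it is. Sharing an epitope doesn't guarantee equal signals, as fragments of purified junctophilin-2 can blot very unequally even when denatured. Find out whether your substrate does this too.

1. Use tenfold steps of each protease to find partial digests with both intact protein and product visible.
2. Run a few dilutions of each for Coomassie staining and for blotting.
3. Divide each stain intensity by that form's sequence-calculated mass to estimate relative moles.
4. Compare fragment-to-intact ratios between the methods. Where they agree, keep your formula.
5. Where they differ, attempt a calibration. Divide blot signal by relative moles to get each form's factor, then divide experimental bands by their factors. This won't necessarily hold between samples, so test it on fresh digests.

Rank the enzymes by percent conversion only once the raw or corrected ratios match the stain. Until then, compare the intact band only with itself across reactions.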